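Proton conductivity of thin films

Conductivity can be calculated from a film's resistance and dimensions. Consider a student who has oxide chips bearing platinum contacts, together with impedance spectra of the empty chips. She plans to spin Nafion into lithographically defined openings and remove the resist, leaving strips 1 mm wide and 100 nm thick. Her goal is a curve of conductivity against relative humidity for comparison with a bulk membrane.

Most people would first reach for micrometre-thick resist, reasoning that a tenfold margin is enough. Yet 100 nm of solid, cast at a volume fraction of 0.003, represents 100 nm / 0.003, or over 30 µm, of liquid. Low walls may remain covered until the polymer forms one sheet. Tearing during liftoff would then corrupt the dimensions used to calculate conductivity.

She should begin with walls 15–20 µm tall, which help separate the strips as solvent leaves. One part 5% Nafion in five parts isopropanol is spun at 750–1000 rpm for 3–10 seconds and convection-baked at 120 °C for 20 minutes.

Support comes from a single laboratory's millimetre-scale work, so a spare chip should establish stripping conditions and reveal rims, gaps or bridges. Bridging calls for less dispersion before any reduction in wall height.

Conductivity is then L/(Rwt), where L is contact spacing, R is film resistance, w is width and t is thickness. Measure t on the strip itself, because wells can retain extra liquid.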